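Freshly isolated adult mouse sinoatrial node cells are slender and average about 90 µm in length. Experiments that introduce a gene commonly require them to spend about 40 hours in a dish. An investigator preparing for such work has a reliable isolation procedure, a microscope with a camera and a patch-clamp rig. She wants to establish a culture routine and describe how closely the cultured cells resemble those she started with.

**Question 1. Is stopping contraction enough to maintain these cells?**

No. Butanedione monoxime (BDM) at 10 mM suppresses beating, yet over 40 hours the population loses length and spindle shape as it does without an uncoupler. A small minority still look newly isolated and can yield persuasive pictures and recordings.

She should use 20 µM (S)-nitro-blebbistatin, which maintains both features. About 6.5 µM ordinary blebbistatin maintains length, with a slight fall in spindle fraction and autofluorescence that hampers FRET.

Culture begins on laminin, with the uncoupler and 10% serum. Four hours later, having kept the cells at 37°C, she substitutes serum-free medium containing uncoupler and vector.

**Question 2. How can she find out what happens to the whole population?**

She allocates part of every isolation to each supplement and to an unsupplemented control, and images wide fields at random at 0 and 40 hours. She then reports three quantities:

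- Spindle percentage equals 100 × elongated cells / all cells. Omitting rounded cells would hide the damage.
- Length is traced along the midline, with a statement of whether rounded cells count. It is insufficient alone, because rare surviving spindles may measure normally.
- Cells per field shows whether cells have floated away.

A pilot of around three isolations supplies the effect size and variability for choosing sample sizes to detect a fall in BDM. Her graphs should start at zero on both axes.

**Question 3. What else is needed before she trusts the routine?**

She washes out the uncoupler and compares firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining against fresh cells. With a transgenic cAMP reporter, she also compares isoproterenol dose responses. These should stay similar, although similarity proves neither strict equivalence nor preservation past 40 hours. The evidence is thin and laboratories do not all agree, so her own comparison should decide.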